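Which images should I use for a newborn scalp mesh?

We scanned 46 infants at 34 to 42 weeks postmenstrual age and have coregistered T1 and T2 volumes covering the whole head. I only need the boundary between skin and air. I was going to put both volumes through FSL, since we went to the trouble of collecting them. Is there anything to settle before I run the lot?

A newborn's scalp edge is usually clear on T1 and fainter on T2. That may be why adding T2 to Betsurf can roughly double its error, even at term.

Threshold T1 alone, maximising w0 × w1 × (m0 − m1)², where w and m are each class's voxel fraction and mean intensity. Fill in three planes and take the outermost voxel layer. Expect average accuracy like T1-only Betsurf, with much smaller extreme errors. Evidence is thin, so compare both against some hand tracings, checking 95th-percentile and maximum distances.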